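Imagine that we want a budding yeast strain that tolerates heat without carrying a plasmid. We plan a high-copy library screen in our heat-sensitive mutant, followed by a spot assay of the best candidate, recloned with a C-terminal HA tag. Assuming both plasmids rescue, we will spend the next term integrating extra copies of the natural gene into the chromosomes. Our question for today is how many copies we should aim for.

Before choosing a number, notice that we may never have tested the protein we mean to integrate. The subclone ends in a tag. The library protein, if its insert stops within the gene, can end in residues encoded by the vector. Such tails can create a suppressor. They do so for Sgv1 in H3K36R yeast on caffeine, where the normal gene fails. Our gene may behave differently, but a term's work depends on finding out.

So we sequence both junctions, translate any frame entering the vector to its first stop, and note what is lost and gained. Then, most importantly, we put the complete, untagged gene into the same vector with its native promoter and 3′ UTR. We spot it beside empty vector, the library plasmid and the HA version on the same plates.

Comparable rescue justifies a series of copy numbers. Failure sends us to rebuild the library variant and an unrelated tailed version, with matching promoter and 3′ UTR, to learn whether the terminus is responsible. We will choose the allele first and integrate only one that we have seen rescue.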